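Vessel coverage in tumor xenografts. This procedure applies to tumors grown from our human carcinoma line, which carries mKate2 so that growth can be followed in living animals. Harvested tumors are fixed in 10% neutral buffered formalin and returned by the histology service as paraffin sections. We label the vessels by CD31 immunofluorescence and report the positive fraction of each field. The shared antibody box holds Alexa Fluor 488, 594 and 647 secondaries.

Dewaxed sections of formalin-fixed tissue can retain native mKate2 fluorescence, visible without antibodies or antigen retrieval. It passes through Texas Red filters, so tumor cells could be scored as Alexa Fluor 594-labeled vessels and greatly exaggerate coverage.

1. Reserve the Texas Red channel for the tumor cells and plan on Alexa Fluor 647, excited near 640 nm, for CD31. This matters most, because thresholds cannot distinguish equally bright signals.
2. Before staining, image a dewaxed, rehydrated, DAPI-only section in all channels. Support for survival is qualitative and comes from mouse airway, so tumors need their own check.
3. View an unlabeled tumor with matching treatment and processing at identical settings, because damaged tissue can glow by itself. Additional cell-shaped signal in the labeled tumor indicates reporter.
4. Choose a CD31 threshold that selects almost nothing on the DAPI-only slides, to guard against bleed-through.
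5. Stain the unlabeled tumor too, to confirm that the antibody marks vessels.
6. Replace slides already stained with Alexa Fluor 594, since masking tumor cells can erase neighboring capillaries.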